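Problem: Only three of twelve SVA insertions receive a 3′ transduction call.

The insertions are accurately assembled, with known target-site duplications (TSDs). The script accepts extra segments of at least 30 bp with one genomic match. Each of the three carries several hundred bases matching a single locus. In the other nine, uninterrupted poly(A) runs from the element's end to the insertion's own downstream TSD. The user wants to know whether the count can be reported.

Report three of twelve. These filters undercount when they discard real extra sequence, either a short piece such as a parent's TSD of about 9 bp, or a longer piece that also matches sibling insertions. Such cases call for comparing parental flanks or excluding hits that are themselves copies. Here, the nine uncalled insertions contain only poly(A) before their own TSD, so there was nothing to discard, and all three extra segments passed. Relaxing either filter would change no call. Keep the standard output and continue with annotation.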